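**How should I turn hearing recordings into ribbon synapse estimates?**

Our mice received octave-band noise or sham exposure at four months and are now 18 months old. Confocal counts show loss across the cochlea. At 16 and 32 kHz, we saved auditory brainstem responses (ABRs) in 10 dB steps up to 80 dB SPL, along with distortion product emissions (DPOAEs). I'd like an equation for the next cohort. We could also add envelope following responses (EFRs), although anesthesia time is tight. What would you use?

Pull out your 60 dB SPL traces and measure wave 1 amplitude. It is common to take the top of the series because loud sounds depend less on outer hair cells. With broad loss long after exposure, however, both 60 and 70 tend to outperform 80, including in groups with mixed thresholds. Expect 60 to bring error down by about half a synapse, to roughly two per inner hair cell. Fitting a slope through the series is unlikely to do better.

Look at your most impaired ears first to make sure there is a measurable peak. If it is marginal, give the next cohort more sweeps before resorting to a louder tone.

Build a separate regression for each of 60, 70 and 80:

synapses = b0 + b1 × amplitude + b2 × DPOAE

Match the recording frequency to the place you counted. For DPOAE, enter either threshold or the level at L2 = 40 dB SPL. Leaving it out costs an ABR model very little.

Score the models by root-mean-square error under repeated ten-fold cross-validation. Both ears and both frequencies from a mouse belong in one fold, and level selection must use only training mice. Accept a model only if it improves on an intercept alone and on DPOAEs alone. Then see whether residuals drift with threshold, frequency or noise versus sham. Do run these checks, as the case for 60 is partly exploratory and comes from a single strain.

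I would spend your anesthesia time on averaging. An EFR can look superior beside an 80 dB ABR, but that lead largely disappears at 60, and using both helps only slightly. Should you want one anyway, choose rectangular modulation at 1000 Hz, 100% depth, 25% duty cycle and 70 dB SPL. Use 20 log10(A1 + A2 + A3 + A4 + A5), where An is the amplitude at n times the modulation rate. Don't normalize by the noise floor, and do include DPOAE.

Avoid reusing your equation shortly after an exposure, because it will understate focal damage.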